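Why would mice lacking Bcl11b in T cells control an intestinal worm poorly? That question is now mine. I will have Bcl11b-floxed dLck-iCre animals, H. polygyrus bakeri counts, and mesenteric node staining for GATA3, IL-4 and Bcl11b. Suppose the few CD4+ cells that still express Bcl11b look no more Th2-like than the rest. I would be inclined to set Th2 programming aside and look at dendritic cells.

Those few positive cells sit in a node dominated by mutant T cells, so I can't take them as healthy. In this infection they share the Th2 defect, while mutant cells still have an intrinsic one. Switching to dendritic cells would take me past it.

I'll first compare them with cells from separate, equally infected controls, ideally Cre-only. If they do worse, I'll give lethally irradiated CD45.1 mice a half-and-half mix of CD45.2 mutant and CD45.1/CD45.2 Cre-negative floxed marrow, wait eight weeks or more, and infect. After excluding host cells, I'll compare the GATA3+ IL-4+ fraction of each donor's CD4+ cells.

Is that sure to give me an answer? I can rely on mutant cells lagging behind responding controls in one host as evidence of an intrinsic defect. I am less sure why the positive cells suffer. Scarce IL-4 is likely, though they might have lost an allele or be deleted cells with leftover protein. The design holds either way, so my search for the cause of poor worm control starts with the T cells.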